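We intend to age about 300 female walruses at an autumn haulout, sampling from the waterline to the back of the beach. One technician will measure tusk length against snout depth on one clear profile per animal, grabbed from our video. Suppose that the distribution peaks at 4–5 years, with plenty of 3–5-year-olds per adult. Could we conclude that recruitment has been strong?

Consider what happens when projected lengths are sorted into bins. Any angle away from square makes an object look shorter, and one picture seldom reveals a small angle. Items therefore slip into lower bins, where they can pile up into a convincing peak.

Here, a tusk with a true ratio of 1.12 reads about 1.02 when it leans 25 degrees, falling below the 1.05 boundary for six years. Each such female is both added to your young group and subtracted from your adults. Your strong cohorts could partly be older animals.

So you couldn't conclude that yet, because profiles that look clear still tend to give ages that are too young. Search about 40 seconds of video either side of each grab, and remeasure on the most perpendicular view of the tusk. Something like a third of eight-class assignments may change, against one in twenty for the broad classes of 0–2, 3–5 and 6+. Pooling alone won't rescue this claim, since perhaps three in ten apparent 3–5-year-olds become adults. These rates are too uncertain to use as corrections. If you can't remeasure, report the broad classes and say that the young-to-adult ratio is probably inflated.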